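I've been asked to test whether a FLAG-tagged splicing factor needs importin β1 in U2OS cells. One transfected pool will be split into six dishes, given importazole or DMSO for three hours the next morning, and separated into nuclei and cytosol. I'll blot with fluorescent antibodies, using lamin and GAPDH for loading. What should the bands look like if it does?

Uneven transfection is the obvious worry, but every dish comes from the same pool.

What bothers me more is that the cells I'm drugging also manufacture the thing I'm tracking. A treatment that disturbs the making of a signal will seem to have changed whatever that signal reports. Galectin-8 marks damaged membranes in macrophages, for instance, but a fast calcium chelator stops it gathering there, so injured membranes look protected.

My signal needs continued plasmid expression, which might itself need nuclear import. Less protein overall would thin the nuclear band, and I'd credit too much to transport.

In HeLa, importazole can lower transiently expressed protein within three hours. Labs disagree, so for U2OS this is a suspicion to check. I'll expect a weaker nuclear band, and allow that the cytosolic band may fade too. I'll add a non-nuclear protein with the same tag and promoter, and blot drug and vehicle whole lysates for both constructs, since they may respond differently. I'll claim import dependence only if nuclear loss exceeds the general decline in at least three experiments, with no similar loss from the control's nuclear background.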